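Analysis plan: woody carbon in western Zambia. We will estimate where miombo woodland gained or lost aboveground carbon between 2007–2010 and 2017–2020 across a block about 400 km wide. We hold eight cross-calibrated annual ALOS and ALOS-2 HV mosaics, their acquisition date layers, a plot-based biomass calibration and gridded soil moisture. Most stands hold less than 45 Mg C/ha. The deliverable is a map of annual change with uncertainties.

Each annual mosaic is assembled from satellite paths imaged on different days. A path that was wetter in the later year typically appears as a stripe of growth, and one that was wetter earlier appears as loss. A 0.5 dB offset mimics about 1.2% annual change over a decade, enough to swamp a regional trend. The stripes may follow soil moisture only weakly, probably partly because the provider has already adjusted the paths, so regression could leave them behind. Equal averaging would only dilute them. We will therefore let the change data identify unreliable acquisitions.

1. Aggregate linear power to one hectare. For all 16 early–late pairs, compute 100 × (late − early) / (early × years elapsed).
2. In a window 240 km across track by 90 km along track, segment each map by days between acquisitions, isolating each path combination.
3. Calculate each segment's first and third quartiles of change, and the fraction of its wooded pixels (above 10 Mg C/ha) exceeding the median change across all pairs.
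4. Flag segments with any statistic outside its 10th–90th percentile range across the window's segments and pairs.
5. Move the window in thirds of its width or height. Mask areas from a pair when flagged in over half their windows.
6. Composite each period at full resolution, weighting each year's backscatter and date by its surviving pairs at that pixel.
7. Convert to biomass, subtract early from late, and divide by each pixel's interval.
8. Model weighted standard error against backscatter at stable sites, and propagate it with calibration error.

We will confirm that seams fade, stable sites stay steady and known clearings persist. Because the settings come from one region and the advantage over moisture correction is unquantified, we will vary the window and percentiles. Widely striped years may be dropped. Bias common to a whole period will go undetected, brief disturbances may be missed, and stands near saturation (50–75 Mg C/ha) will be excluded.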